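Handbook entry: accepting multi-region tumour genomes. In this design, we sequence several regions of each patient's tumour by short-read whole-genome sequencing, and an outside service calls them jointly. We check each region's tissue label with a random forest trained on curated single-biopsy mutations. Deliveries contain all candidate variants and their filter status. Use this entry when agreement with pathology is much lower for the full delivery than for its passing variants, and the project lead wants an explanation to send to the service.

Check whether one repeated artefact explains most of the disagreement before requesting a general clean-up. A tally of failed variants cannot answer this, because errors that share a context can be much more damaging than errors scattered across classes.

1. Reserve some patients, keeping all their regions together. Regions share mutations, so splitting a patient would make confirmation too easy.
2. Record accuracy on the full delivery, U, and on passing variants, F. Use the same forest throughout and average repeats of any subsampling, so that changes reflect the calls.
3. Plot 96-class trinucleotide profiles for failing, passing and training variants, matched by diagnosis. Order the classes by their surplus among failures. A surplus shared by unrelated cancers suggests a technical source, whereas one shared only by a patient's regions may be biological.
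4. View the reference around the top classes. Three bases of context are too few to reveal the long single-base runs in which miscalls can collect.
5. Withdraw one candidate, retain every other failure, and record the new accuracy, R. Select by filter status or repeat context so that real mutations survive. Calculate (R − U) / (F − U), then restore the calls and test the next candidate. This step matters most, because one artefact alone can give a value near four-fifths.
6. Try the best candidate in the reserved patients, and separately withdraw an equal number of failures from other classes. This distinguishes the artefact's effect from that of simply having fewer bad calls. If no candidate dominates, withdraw them cumulatively.
7. Tell the service the class, context and measured share. Do not assume four-fifths, which is thinly supported and may not apply to exomes, other platforms or broad errors such as germline contamination.
8. Issue tissue labels from fully filtered variants, since targeted removal leaves some damage and switching models is no dependable cure. Log any remaining shortfall separately, as joint calling or patient biology may contribute.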